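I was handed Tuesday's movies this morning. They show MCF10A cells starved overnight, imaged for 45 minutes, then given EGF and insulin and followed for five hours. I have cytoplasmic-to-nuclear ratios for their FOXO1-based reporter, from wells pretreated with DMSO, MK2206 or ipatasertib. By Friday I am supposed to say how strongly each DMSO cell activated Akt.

The peak is tempting, but this reporter needs roughly an hour to become Akt-specific. Stimulation itself causes the extra export, so subtracting baseline won't rescue me. I should expect a passing bump even where the drugs worked, followed by low traces.

I'll divide each drug's median change from baseline by DMSO's, frame by frame, and find where both fractions stay near zero. If that holds by 90 minutes, I'll score each cell as its median ratio over 90-300 minutes minus its prestimulation median.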